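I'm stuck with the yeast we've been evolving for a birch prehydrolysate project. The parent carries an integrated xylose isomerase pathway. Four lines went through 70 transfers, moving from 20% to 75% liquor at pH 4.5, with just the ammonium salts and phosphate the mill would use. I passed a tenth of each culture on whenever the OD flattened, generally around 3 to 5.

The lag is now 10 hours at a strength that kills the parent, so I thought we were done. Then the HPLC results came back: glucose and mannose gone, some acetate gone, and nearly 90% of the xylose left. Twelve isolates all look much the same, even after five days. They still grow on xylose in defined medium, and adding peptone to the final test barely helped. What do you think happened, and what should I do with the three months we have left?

You most likely selected for tolerance and hexose growth alone. On the mill's lean supplements, growth probably stalled after the hexoses, so you transferred before xylose use could pay off. The pathway survives, but its slow energy supply copes poorly with acetic acid at pH 4.5. Peptone in the final test cannot replace that missing selection, so I'd evolve again with richer feeding.

Spend one week on filtered, spent liquor inoculated with xylose-grown cells. Compare pH 4.5 and 5.8, each with and without vitamins, magnesium and trace metals. Include defined xylose medium at pH 4.5 with and without matching acetate. Rescue by pH implicates acetate, rescue by supplements indicates deficiency, and failure only in liquor suggests phenolics, for which I'd try charcoal or overliming.

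Then give eight weeks to evolving all four populations with 10 g/L yeast extract, to help them grow through acetate into xylose. Nutrition may not be the whole cause, so keep two branches on mill nutrients. Use spent liquor, where xylose is the main sugar, at a strength and pH that permit growth, and step towards mill strength and pH. Transfer only when HPLC shows most of the xylose gone. Restart at OD600 0.1 or less, since dense inocula withstand inhibitors without adapting. Make every third passage fresh 75% liquor to retain tolerance, and freeze stocks weekly.

Keep the last three weeks for ranking isolates from every line by xylose consumption in real liquor with only mill nutrients, since some may depend on yeast extract. If nothing improves by week six, pursue higher pH and a heavier production inoculum, and ask the mill now about neutralising with ammonia, which also supplies nitrogen.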